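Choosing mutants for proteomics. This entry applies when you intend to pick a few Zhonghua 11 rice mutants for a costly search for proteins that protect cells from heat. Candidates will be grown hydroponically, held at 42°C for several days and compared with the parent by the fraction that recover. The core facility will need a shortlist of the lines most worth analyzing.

1. Heat ten-day-old seedlings of every line at both 65% and 100% relative humidity. The parent survives better in saturated air, which also narrows a water-conserving mutant's lead. A ranking from 65% alone could spend your budget on lines that mainly save water.
2. Use 4.5 liters of solution, replenished daily, so the supply never runs short. Shoots still dehydrate with their roots submerged.
3. Log leaf and solution temperatures to distinguish drying from unequal heating.
4. Sample leaves from spare plants through 36 hours, because differences can take a day to appear. Weigh them fresh (F), after an overnight soak (T) and after drying (D). Relative water content is 100 × (F − D)/(T − D).
5. Heat for three and four days, then score after ten days of recovery. Lengthen exposure if nearly everything survives in saturated air, since that ceiling hides differences.
6. Shortlist lines that still beat the parent in saturated air. Route those whose lead shrinks there, and whose leaves stay wetter at 65%, to water-loss studies as well.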